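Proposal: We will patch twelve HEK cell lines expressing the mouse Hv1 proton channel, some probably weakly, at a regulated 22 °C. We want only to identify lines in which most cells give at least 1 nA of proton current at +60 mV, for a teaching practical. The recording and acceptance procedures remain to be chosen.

Review: Hv1 is very sensitive to temperature, but your regulated bath takes care of that. More interesting is that weak specimens will face a pass-or-fail test, which can reject real examples for being faint. In monocytic suppressor cells from tumors, currents are often below 100 pA and leak distorts tail reversal, so standard criteria would probably discard many valid cells, and leak-corrected ramps are preferable.

Your weakest cells may be misjudged too. However, a cell with so little current misses your 1 nA target whether or not its channels are recognised, so the shortlist cannot change. Use ordinary voltage steps, measure at +60 mV, and verify proton selectivity by tail reversal in cells that reach the target. Count the others as falling short.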